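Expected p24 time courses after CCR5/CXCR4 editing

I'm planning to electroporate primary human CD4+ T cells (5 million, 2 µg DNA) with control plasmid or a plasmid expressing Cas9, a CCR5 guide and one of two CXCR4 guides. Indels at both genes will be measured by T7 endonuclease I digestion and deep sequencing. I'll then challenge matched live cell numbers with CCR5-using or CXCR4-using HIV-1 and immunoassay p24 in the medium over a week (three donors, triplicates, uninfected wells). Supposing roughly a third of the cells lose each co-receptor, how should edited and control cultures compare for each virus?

Your comparison mainly depends on how many cells remain open to each virus. If a third truly lose a co-receptor, about two thirds of the original targets remain for the virus that uses it. A cell needn't lose both to resist a virus that uses only one. The effect can compound as infection spreads, but the unedited majority will still support replication.

Cas9 could also cut partly matching sites, leaving unintended mutations that alter growth or virus production. To rival the intended effect, though, these would have to impair a relevant gene in a sizeable fraction of cells, usually on both alleles. With reasonably chosen guides and transient expression, off-target edits are generally much rarer than on-target ones and mostly fall in noncoding DNA. They matter for therapeutic safety but are unlikely to change these curves. Agreement between your two CXCR4 guides would add reassurance, although they share the CCR5 guide. The close relative CCR2 is worth including in your sequencing.

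Bear in mind, too, that a third of alleles carrying indels is not the same as a third of cells losing the protein, since some edits are in frame or affect one allele. You have supposed actual loss, so this doesn't alter the prediction, and surface staining at challenge would confirm it.

I would expect lower but still rising p24 in the edited cultures for both viruses, with either CXCR4 guide. The curves should be close on the first day, when residual inoculum dominates, and separate from about days 3 to 5. As a rough estimate, edited cultures should give two thirds of control after one round and perhaps a third to a half later in the week. The gap may narrow if controls exhaust their targets, and uninfected wells should stay at background. That is partial protection against both viruses.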